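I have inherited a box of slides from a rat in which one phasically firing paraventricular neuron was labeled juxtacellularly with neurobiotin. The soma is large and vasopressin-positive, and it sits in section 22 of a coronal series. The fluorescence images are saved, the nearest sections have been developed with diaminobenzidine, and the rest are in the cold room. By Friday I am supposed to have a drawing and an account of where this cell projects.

My instinct is to find the axon and ink everything else as dendrite. But a vasopressin magnocellular cell can have two to four axon-like processes, so I could end up drawing a central projection as part of the dendritic tree.

I will therefore list everything leaving the soma and proximal dendrites at 100×, including in sections 21 and 23, and name nothing until I reach its end. Beaded fibers arcing past the fornix toward the median eminence are main axons, and their branches are collaterals. An independent process is axon-like if it contains vesicular glutamate transporter 2, runs far without tapering, or branches extensively into fine beaded strings. Short beaded twigs on dendrites stay unclassified. Each class gets its own tally, and each origin gets photographed through focus.

I need those cold-room sections too. Label can vanish at the fornix, stria medullaris or internal capsule and resume farther on, so I will search beyond them and mark such links as inferred. My counts will be minimums. Few of these cells have been reconstructed, and only tracing will show whether mine has extra axons.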